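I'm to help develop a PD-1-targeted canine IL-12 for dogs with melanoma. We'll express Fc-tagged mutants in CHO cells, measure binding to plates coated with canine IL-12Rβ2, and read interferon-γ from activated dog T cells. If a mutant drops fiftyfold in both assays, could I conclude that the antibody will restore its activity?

The plate presents half a receptor. Interactions often look weaker when their usual helpers are left out. Bacterial Tat export machinery, rebuilt in artificial vesicles, moves essentially nothing until given a membrane glycolipid that probably gathers its cargo.

My omitted helper is IL-12Rβ1, which probably catches p40. The mutant might still coat T cells, leaving the antibody no lost attachment to replace. With mouse and human IL-12, such a p35 mutant gains almost nothing from targeting. For dogs that's only a suspicion, but I couldn't promise rescue.

I need mutants that have lost binding to intact cells. I'll include p40 variants and stain activated dog T cells through the Fc, from 10 pM to 1 µM, with wild-type and receptor-negative controls. Poor binders that still signal at high doses will go forward to a direct comparison of targeted and irrelevant-antibody fusions.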